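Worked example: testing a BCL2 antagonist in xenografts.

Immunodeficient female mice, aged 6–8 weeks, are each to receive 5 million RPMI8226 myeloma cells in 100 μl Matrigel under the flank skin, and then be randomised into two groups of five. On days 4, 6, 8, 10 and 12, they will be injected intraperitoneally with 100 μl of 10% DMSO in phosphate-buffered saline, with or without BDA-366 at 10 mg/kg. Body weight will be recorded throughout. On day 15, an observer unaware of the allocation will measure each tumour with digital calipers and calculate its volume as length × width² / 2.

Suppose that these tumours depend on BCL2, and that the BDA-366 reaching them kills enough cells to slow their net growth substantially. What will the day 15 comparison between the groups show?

BCL2 keeps cells alive by restraining the proteins that permeabilise mitochondria and start apoptosis. Antagonising it in dependent cells increases death, so a tumour accumulates cells more slowly. Caliper measurements capture that accumulated difference as volume.

Could the repeated DMSO injections alter growth and distort the comparison? Each contains 10 μl of DMSO, roughly 0.5 g/kg in a 20 g mouse, which is a well-tolerated amount given away from the tumour. Both groups also receive the same amount on the same five days, so any small solvent effect is shared and cannot account for a gap between them. Randomisation and blinded measurement leave BDA-366 as the systematic difference.

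On day 15, the BDA-366 group will therefore have a clearly smaller mean tumour volume than the vehicle group. Individual volumes will vary, and treated tumours may still have grown since implantation, because slower net growth does not require shrinkage. The difference between the groups measures the drug's inhibition of tumour growth at this dose and schedule.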